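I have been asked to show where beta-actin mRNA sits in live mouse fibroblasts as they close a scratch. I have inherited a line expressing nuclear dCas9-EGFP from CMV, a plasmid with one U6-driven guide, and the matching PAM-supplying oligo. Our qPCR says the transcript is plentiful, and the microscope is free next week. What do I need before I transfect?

I should rebuild the plasmid with three to six complete guide cassettes, each with its own U6 promoter, the same spacer, a scaffold and a terminator. Plentiful RNA won't save me, because only loaded dCas9 follows it out of the nucleus. Against CMV expression, one cassette probably leaves most protein empty, collecting in nucleoli or leaking out as background, so I could see no labeling. If possible, I'll also lower dCas9 with Tet-On. The evidence comes mainly from U2OS cells, so I'll compare one, three and six copies against copy-matched non-targeting controls.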